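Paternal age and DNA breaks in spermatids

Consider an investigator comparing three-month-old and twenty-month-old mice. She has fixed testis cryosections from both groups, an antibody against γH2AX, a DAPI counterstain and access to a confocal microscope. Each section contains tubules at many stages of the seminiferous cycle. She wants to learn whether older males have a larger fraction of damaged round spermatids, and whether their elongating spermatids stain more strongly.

The conventional approach attributes all γH2AX within a DAPI outline to chromatin, but that outline can also capture light from the closely attached acrosome. Should the antibody cross-react there, differences in acrosome shape or stage composition could mimic or obscure an age effect. Primary omission cannot expose this, because it abolishes wanted and unwanted binding together. Sex-body labeling establishes only that the true antigen is detected.

Acrosomal cross-reactivity remains a weakly supported possibility, and laboratories differ over whether round spermatids display the signal. Each investigator must therefore look for it locally.

Label sections for γH2AX, DNA and the acrosome, using peanut agglutinin at approximately 5 µg/mL. Guard against bleed-through with well-separated fluorophores, sequential acquisition and singly stained controls. Record optical sections approximately 0.3 µm apart, and examine them singly and in orthogonal view, since projection superimposes neighboring structures.

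The essential step is a survey of all stages in normal testis. Staining that follows the acrosomal granule, cap or ridge is suspect, with stages VIII and X–XI deserving particular attention. At affected stages, the scoring region is the DAPI mask less the acrosome mask, dilated according to measured lateral blur and the larger axial blur. At unaffected stages, it is the whole nucleus.

A positive round spermatid has a focus within this region. Begin with twice nucleoplasmic background across two planes, calibrating against untreated and irradiated tissue, and classify inseparable signals as unscorable. In elongating spermatids, measure the region's mean background-subtracted intensity at matched steps, because authentic γH2AX accompanies remodeling at about steps 9–12.

Any mask requires local validation. Compare each animal's values without it, with it and with an enlarged margin, and state each group's excluded volume and unscorable cells. Differences abolished by masking may be acrosomal. Regardless of masking, verify remaining differences with an independent antibody and TUNEL or comet. Where H2AX-null tissue is available, its residual staining identifies nonspecific signal.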